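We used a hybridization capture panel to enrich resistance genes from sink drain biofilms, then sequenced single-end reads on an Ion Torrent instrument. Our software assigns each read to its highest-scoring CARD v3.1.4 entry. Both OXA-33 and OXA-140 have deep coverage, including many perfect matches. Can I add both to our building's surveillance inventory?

Enter one provisional gene, "OXA-1 family, most likely OXA-4," and assemble it before making the name final. Your two hits are truncated versions of the OXA-4 sequence that this CARD release stores under separate names. Enrichment and a different sequencer cannot remove duplication in the database. However deep you sequence, a read from the shared region fits all three entries equally well.

You can see this by aligning the family's references and inspecting where each starts and ends. Merge those lying entirely within a longer allele, retaining every allele that contains them as a candidate. This is what points to OXA-4, so resist substituting the family's namesake, OXA-1.

Then repeat the search with ties reported, assemble each drain separately, and compare the complete predicted gene with full-length alleles. Look beyond the first hit, which may again be a fragment. Finally, map reads back to check distinguishing bases and possible mixtures. If capture leaves part of the gene unrecovered, keep "most likely" in the inventory. Record both original labels either way.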